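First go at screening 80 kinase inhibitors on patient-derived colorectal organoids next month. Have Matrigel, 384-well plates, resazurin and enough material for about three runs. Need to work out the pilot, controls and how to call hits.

I'd spend one run on a pilot, one on the screen and one on confirmation, banking some organoids first.

For the pilot, try 250, 500 and 1,000 small fragments per well, strained to below 70 µm, in 10 µL of 50% Matrigel topped with 30 µL medium. Keep plates and tips cold, mix often and fill the outer two rings with PBS. Allow two to three days' recovery, dropping Y-27632 before dosing, then treat for five days. Test resazurin at about 44 µM, reading at two, four and six hours. Choose conditions giving a linear signal, vehicle CV below 15% and Z-prime near 0.5 or better. If the signal is weak, switch to CellTiter-Glo 3D.

Screen at 0.1 and 1 µM on duplicate plates with different layouts. Give each plate at least 16 scattered 0.1% DMSO wells, eight with 2 µM staurosporine and eight Matrigel-only blanks. Photograph wells before dosing to catch seeding failures.

Normalise within each plate and call hits at over 50% inhibition and three SDs below vehicle in both replicates. Use vehicle variability because many of these compounds may be active.

Confirm the best 10 to 15 with eight-point curves, imaging and cell-free interference checks. Keep EGF constant and record it, since it affects EGFR inhibitor sensitivity.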